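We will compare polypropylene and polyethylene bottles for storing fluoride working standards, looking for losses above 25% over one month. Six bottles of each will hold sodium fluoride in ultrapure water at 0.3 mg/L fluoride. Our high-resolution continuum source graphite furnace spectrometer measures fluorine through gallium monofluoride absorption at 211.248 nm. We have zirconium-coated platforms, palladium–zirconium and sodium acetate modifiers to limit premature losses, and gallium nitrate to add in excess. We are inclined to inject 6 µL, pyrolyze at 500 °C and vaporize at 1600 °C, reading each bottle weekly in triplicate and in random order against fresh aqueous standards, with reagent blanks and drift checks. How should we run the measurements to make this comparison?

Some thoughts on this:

Six microlitres at 0.3 mg/L puts 1.8 ng of fluorine in the furnace, and a 25% loss would leave 1.35 ng. Can the instrument tell those apart? Gallium monofluoride absorption has detection limits in the picogram range, so both amounts are comfortably measurable. Even if results scattered by 5% between bottles, the mean of six would be uncertain by about 2%, far below the change of interest.

Could fluorine escape during pyrolysis and masquerade as a storage loss? Fluoride can leave as hydrogen fluoride, but sodium acetate helps retain it as an involatile salt, and 500 °C is mild with these modifiers. Vaporizing at 1600 °C with excess gallium is suitable for forming the molecule. More to the point, the stored solutions and fresh standards both contain simple fluoride in water. Any fraction lost in the furnace should be the same for both and cancel in calibration.

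Might a month in plastic change the response without changing the concentration? Aluminium or calcium can compete for fluorine, and abundant chloride can compete for gallium. But ultrapure water in clean polyolefin bottles has no substantial source of these, and traces of organic additives should be negligible beside the added reagents. Evaporation could conceal a loss, yet hiding a 25% drop would require a quarter of the water to disappear, which is implausible for closed bottles.

What about the platform ageing over the month? Sensitivity may well shift, but fresh standards reset the scale each week, drift checks track it within a session, and random order keeps it from favouring either plastic. Reagent blanks account for fluorine in the gallium and modifiers.

I would run the measurements as proposed, with 6 µL injections, the modifiers and excess gallium, pyrolysis at 500 °C and vaporization at 1600 °C, averaging each bottle's weekly triplicate and comparing the six bottles of each plastic over time. I am confident this would reveal a loss above 25% in either material.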